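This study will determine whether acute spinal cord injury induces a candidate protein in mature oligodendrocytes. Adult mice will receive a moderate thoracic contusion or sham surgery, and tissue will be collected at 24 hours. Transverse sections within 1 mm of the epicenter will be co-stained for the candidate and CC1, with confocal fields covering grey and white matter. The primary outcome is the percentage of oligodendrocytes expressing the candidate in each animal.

Grey and white matter will be analysed separately at matched distances, because limited evidence indicates that grey matter neurons can acquire CC1 labelling after contusion. This could mimic induction in oligodendrocytes, and shams would not reveal it. Grey matter oligodendrocytes must therefore show both CC1 and nuclear SOX10. We will estimate the neuronal share of CC1-positive cells using NeuN and morphology, since injury can weaken NeuN. We will claim induction in grey matter oligodendrocytes only if it persists in confirmed cells. Unconfirmed cells will be reported as unresolved and possibly neuronal.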